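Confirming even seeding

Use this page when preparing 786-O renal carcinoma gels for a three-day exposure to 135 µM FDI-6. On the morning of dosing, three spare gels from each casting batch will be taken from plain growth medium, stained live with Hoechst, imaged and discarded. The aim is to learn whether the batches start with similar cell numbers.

1. Count Hoechst-stained nuclei as usual, because these gels never meet the drug. About half of gel-grown 786-O cells lack a visible nucleus after three days in 135 µM FDI-6, but whatever causes that requires exposure.

2. Keep the imaged volume, depth range and threshold the same for every gel, so that differences reflect seeding.

3. Divide each count by the imaged volume and average the three gels, which reduces sampling noise.

4. Compare the batch averages with your usual seeding tolerance, and dose the batches that meet it.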